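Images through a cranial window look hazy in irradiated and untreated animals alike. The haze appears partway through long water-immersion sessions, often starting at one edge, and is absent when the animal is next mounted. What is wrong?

Most likely you're losing immersion water through evaporation or wicking. The meniscus retreats from one side, letting air under the objective, and fresh water at the next mounting resets it.

When the haze next appears, top up without moving anything:

- If it clears, that's your cause. Cement or silicone a ring around the window to make a deeper, leakproof well, and refill every 20 to 30 minutes.
- If it persists, lift the objective, wipe and re-immerse. Clearing now suggests bubbles, so use degassed, prewarmed water.
- If it still persists, look for moisture between stacked coverslips or under lifting cement, and reseal once dry.

For very long sessions or a tilted objective, use clear ultrasound gel, centrifuged to remove bubbles, and clean the lens afterward.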